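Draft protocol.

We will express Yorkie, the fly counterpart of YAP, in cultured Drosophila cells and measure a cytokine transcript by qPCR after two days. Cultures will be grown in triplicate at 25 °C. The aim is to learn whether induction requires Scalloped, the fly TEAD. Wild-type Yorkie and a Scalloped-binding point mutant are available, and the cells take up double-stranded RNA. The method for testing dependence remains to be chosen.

Comments. Choosing the mutant would assume that the altered patch does only one thing. When a change disables additional functions, the whole deficit gets attributed to the advertised one. An alanine meant to block phosphorylation of the enzyme phospholipase D1, for instance, reportedly kills its resting activity too, for reasons unknown, making the phosphate seem more important than it is.

Here any other factor using Yorkie's binding patch could inflate Scalloped's apparent role. This is only a suspicion in flies, but there is a close precedent. In basal-type human mammary cells, the TEAD-binding mutant YAP S94A also weakens association with serum response factor, and abolishes IL6 induction and mammosphere formation, both of which TEAD depletion increases. Make partner depletion the main experiment.

1. Compare vector and wild-type Yorkie, each with control or scalloped RNA interference.
2. Confirm that an established Scalloped-dependent target falls, or the test is uninformative.
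3. Calculate Yorkie minus vector in each background, watching for baseline shifts. A vanished effect in healthy cells supports dependence, and an undiminished one argues against it.
4. Check specificity by restoring RNAi-resistant Scalloped.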